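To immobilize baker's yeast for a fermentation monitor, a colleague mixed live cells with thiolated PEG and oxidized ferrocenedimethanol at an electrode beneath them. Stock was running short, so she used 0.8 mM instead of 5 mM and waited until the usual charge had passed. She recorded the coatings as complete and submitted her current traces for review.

The traces do not establish that coatings formed. Live cells probably reduce oxidized mediator, sustaining current without crosslinking, so waiting helps little unless oxidant supply outpaces that loss. With E. coli, gel growth is poor below about 2 mM, but yeast needs its own calibration.

She should test 0.5–5 mM for 10–120 s with yeast present, starting at 5 mM. Using fluorescently labeled PEG, she should plot rinsed thickness against charge separately for each concentration. Wherever thickness stays near zero as charge climbs, she needs more mediator before adjusting time.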